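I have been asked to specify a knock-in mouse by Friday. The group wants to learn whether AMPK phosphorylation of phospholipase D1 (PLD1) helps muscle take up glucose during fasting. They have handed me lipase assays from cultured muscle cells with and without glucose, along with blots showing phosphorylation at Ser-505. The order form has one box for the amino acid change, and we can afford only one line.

What does this mouse need to be? Its PLD1 must work normally at rest and lack only the phosphorylation site. I would ordinarily write alanine, but S505A reportedly abolishes basal lipase activity. I could spend a year breeding animals with a dead enzyme and then blame their phenotype on missing phosphorylation. Glutamine also cannot be phosphorylated, and it preserves activity here, so S505Q is my candidate.

The evidence is thin and covers only this site, so I want a cell assay before we order. I will confirm the residue numbering in mouse and build both substitutions, as I would for any untested serine. At matched expression, I will measure unstimulated activity with mutant (M), wild type (W) and empty vector (V), then calculate (M − V)/(W − V). I want a value near one within replicate scatter, however little the residue resembles serine.

Only then will I withdraw glucose and check that AMPK still activates while phosphorylation of the mutant falls. If neither substitution preserves resting activity, I will advise against ordering either mouse.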